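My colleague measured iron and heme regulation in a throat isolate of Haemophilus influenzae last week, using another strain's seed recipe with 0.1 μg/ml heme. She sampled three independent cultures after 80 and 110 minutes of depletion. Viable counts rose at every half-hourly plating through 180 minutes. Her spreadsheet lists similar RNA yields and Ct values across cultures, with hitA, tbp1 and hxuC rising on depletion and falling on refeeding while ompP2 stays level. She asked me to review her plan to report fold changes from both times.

The usual approach is to borrow a seed recipe and harvest while the cells are still growing, and its flaw is that growth up to harvest does not guarantee usable RNA. In a strain sensitive to heme starvation, transcripts can be erratic at peak counts, with only a modest decline afterwards as a warning. Such a strain needs a richer seed, starting around 2 μg/ml heme, before its samples can be trusted.

Her counts, however, were still rising 70 minutes after the final harvest. There is no later decline to cast doubt on either sample, and the agreement among cultures confirms that this isolate tolerates the recipe. The control genes also behave as they should.

I told her to go ahead as planned. For each culture and time, she should subtract the gyrA Ct from the target Ct to obtain ΔCt, subtract the replete ΔCt from the depleted ΔCt to obtain ΔΔCt, and report 2^(−ΔΔCt) with the spread among cultures. Both times stay in the analysis, and the seed stays at 0.1 μg/ml.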